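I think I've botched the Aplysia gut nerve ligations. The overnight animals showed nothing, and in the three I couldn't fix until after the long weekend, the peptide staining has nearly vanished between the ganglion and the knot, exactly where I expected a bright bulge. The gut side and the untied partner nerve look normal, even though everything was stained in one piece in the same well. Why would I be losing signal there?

You probably haven't botched anything. The likeliest explanation is that the peptide comes from neurons in the gut wall and travels toward the ganglion. Aplysia has plenty of enteric neurons, and your knot would separate their axons from the supply. The disconnected stretch then loses its staining, probably because the axons degenerate. At around 15°C this takes about three days to show reliably, so overnight was too short. Normal staining elsewhere in the same well argues strongly against a general staining failure.

I'd consider these explanations in order:

1. The fibers mostly originate in the gut. Look for stained cell bodies in the gut wall and along the nerve. Normal staining on the gut side fits, because the connected side need not brighten or bulge.

2. The ganglion side was damaged. Stretching or pinching could injure that segment. Look for disrupted tissue and counterstain for tubulin. Breakdown of nearly all axons favors injury, whereas some loss is expected from disconnection alone. Next time, handle only the surrounding connective tissue.

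3. Central neurons reduced their peptide production after injury. This is less likely, because their disconnected axons on the gut side should probably have faded too. Compare cell body staining on the tied and untied sides, and tie farther from the ganglion if it has faded.

Examine your existing preparations first, comparing each segment with the matching stretch of the untied nerve, since comparing only across the knot can't distinguish loss from buildup. If you need more, place one tight tie in three or four animals and fix at a full three days, as two is unreliable, keeping the partner nerve as a control. Consistent fading toward the ganglion would strongly support a peripheral source, even without buildup. Leave unequal thread tails so the orientation is unmistakable.

To confirm, backfill the nerve toward the gut with biocytin and stain for the peptide. Double labeled cells in the gut wall would identify the source directly. Small neurons fill poorly, so use several preparations.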